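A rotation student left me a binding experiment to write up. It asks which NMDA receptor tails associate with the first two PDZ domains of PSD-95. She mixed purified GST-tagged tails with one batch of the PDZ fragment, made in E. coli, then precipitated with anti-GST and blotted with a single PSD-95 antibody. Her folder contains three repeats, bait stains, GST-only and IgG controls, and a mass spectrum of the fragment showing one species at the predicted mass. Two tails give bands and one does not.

Before trusting the blank lane, I should ask whether that tail could have bound a form of the prey that the antibody cannot see. That is a concern with something like α2δ1 from brain, where partners may hold differently glycosylated pools. There I would score each precipitate with antibodies to the α2 N terminus and δ1.

This prey, though, is a single bacterial preparation with one species at its predicted mass. Every tail was offered the same unmodified polypeptide, and the denaturing gel separates it from the bait before probing. If the antibody sees it in the input, it can see it in any eluate containing enough. A second epitope or a PNGase F digest would settle nothing further.

I'll use her blots as they are. I'll confirm that exposures are unsaturated and that all three baits were recovered intact, subtract control background, normalize to bait, and summarize the repeats. Provided those routine checks pass, I'll report that two tails associate and the third shows no detectable association under these conditions.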